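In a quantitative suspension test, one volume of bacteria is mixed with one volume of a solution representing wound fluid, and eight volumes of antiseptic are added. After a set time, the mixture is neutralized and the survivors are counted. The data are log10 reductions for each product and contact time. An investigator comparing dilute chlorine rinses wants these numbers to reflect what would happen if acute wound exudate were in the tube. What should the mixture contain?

Killing depends on the chlorine left after side reactions. Each ingredient removes chlorine according to its concentration and reactivity, so equal protein need not mean equal killing. Exudate's peptides probably react more readily than folded albumin. Hence low albumin overpredicts killing, while adding strongly quenching erythrocytes can underpredict it.

The mixture therefore needs peptides, which the inoculum can carry. Suspend bacteria in broth containing 15 g/L casein peptone and 5 g/L soy peptone, and use 3 g/L albumin stock. Tenfold dilution leaves 2 g/L peptone and 0.3 g/L albumin. This approximation is only lightly validated, so verify it against equally diluted acute exudate.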